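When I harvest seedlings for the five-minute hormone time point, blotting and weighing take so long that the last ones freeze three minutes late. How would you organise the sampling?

Take weighing out of the timed window and stagger the hormone additions, so that every sample gets exactly five minutes.

1. Group equal numbers of seedlings in mesh baskets or cell strainers the day before, and let them recover in medium, since handling itself triggers signalling. Weigh a spare group to estimate the tissue per sample.
2. Label and preweigh tubes suitable for liquid nitrogen, add grinding beads beforehand if needed, and precool them.
3. Start one sample each minute. With four samples, treat at 0, 1, 2 and 3 minutes and freeze at 5, 6, 7 and 8 minutes. Finish each block before starting another.
4. Lift each basket about 15 seconds early, blot for a fixed five seconds, and freeze on the mark. Record the actual time.
5. Put mock and hormone samples in every block, varying their order.

For western blots or kinase assays, normalise to extracted protein, and for expression use equal RNA and reference genes. Neither needs a weight. If you need fresh weight for metabolites, weigh the frozen powder quickly into precooled tubes.

Rehearse once with spare seedlings, and widen the interval to 90 seconds with three samples per block if it feels rushed. If getting seedlings into tubes is the slow part, fold them into labelled foil packets and drop those straight into nitrogen.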